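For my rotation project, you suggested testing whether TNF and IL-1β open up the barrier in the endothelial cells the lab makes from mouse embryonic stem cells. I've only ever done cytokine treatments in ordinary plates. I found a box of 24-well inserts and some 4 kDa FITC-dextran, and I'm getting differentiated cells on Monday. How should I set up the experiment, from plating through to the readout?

Grow the cells to a stable barrier, which takes about a week, treat for 24 hours, then measure dextran passage over an hour. Check first that the inserts have 0.4 or 1 µm pores. The volumes below assume the usual 0.33 cm² size.

Before Monday, coat them with collagen IV (80 µg/mL) and fibronectin (20 µg/mL) overnight, unless the lab has a matrix validated on inserts. Seed at the lab's confluent density, or about 330,000 cells per insert if there isn't one, with 200 µL above and 800 µL below. Plan four inserts each for vehicle, TNF, IL-1β and both, plus two coated cell-free inserts. Feed daily, including the weekend, maintaining 10 µM retinoic acid if these are brain-type cells. Avoid touching the membrane, and seed some ordinary wells too, because cells are hard to see on inserts.

If you can borrow a resistance meter, read daily and treat at the plateau, ideally around 300 Ω·cm² or more after blank subtraction. For mouse ES-derived brain endothelium that's usually within days 5 to 10, so pencil in the following Monday and let your readings decide. Low values on days 2 and 3 are normal, and treating then risks baseline leak hiding the cytokine effect. Without a meter, test dextran on spare inserts around day 7, looking for at least tenfold less passage than without cells. Use mouse cytokines at 10 ng/mL each in both chambers, and leave out any hydrocortisone from all groups during treatment, since it blunts the response.

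For the readout, move the inserts into 800 µL of warm phenol red-free medium and replace the top with 200 µL containing 1 mg/mL dextran. Keep them dark at 37 °C. Take 50 µL from below at 20, 40 and 60 minutes, mixing first and replacing the volume. Read in a black plate at 485/525 nm against a standard curve. Papp in cm/s is the transfer rate (µg/s, corrected for sampling) divided by membrane area (cm²) and starting concentration (µg/mL).

Afterwards, fix and stain for claudin-5 and nuclei to distinguish junction opening from cell loss. If nothing changes, try 50 ng/mL or 48 hours and check ICAM-1 induction, since stem-cell-derived endothelium can respond weakly. Repeat on three separate differentiations before drawing conclusions.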